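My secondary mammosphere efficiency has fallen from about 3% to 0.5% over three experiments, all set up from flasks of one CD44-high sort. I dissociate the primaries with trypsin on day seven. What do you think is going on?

Most likely your CD44-high cells have drifted towards the parental mixture with passage. Restain them for CD44 and CD24 beside parental cells. If they have shifted, re-sort or thaw an early vial, and set up within two passages. If your flasks contain mammosphere medium, attached cells may differentiate more than in supplemented medium with 10% serum. This varies between labs, so try both for two weeks and restain.

Next is trypsin damage, especially if primary efficiency has held steady. Try Accutase for 5 to 10 minutes at 37°C with gentle pipetting, aiming for single cells above 90% viability. Ageing supplements also cause gradual decline, so use fresh B27, EGF and bFGF, with both growth factors at 20 ng/ml.

To separate these, compare current and freshly sorted cells with each enzyme in fresh medium, at one density of around 1,000 viable cells per ml. Recovery only with the new sort implicates drift, only with Accutase implicates trypsin, and everywhere implicates the supplements.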